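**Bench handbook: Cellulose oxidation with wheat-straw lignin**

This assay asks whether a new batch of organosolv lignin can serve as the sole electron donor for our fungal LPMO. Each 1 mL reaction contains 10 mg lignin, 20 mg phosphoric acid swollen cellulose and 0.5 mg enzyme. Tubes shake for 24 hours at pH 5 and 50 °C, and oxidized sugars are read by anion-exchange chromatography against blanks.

1. Leave lignin dry and unwashed until use, because washing removes the soluble phenolics that appear to carry electrons.
2. Add lignin, cellulose, buffer and enzyme together. A day's warm soak before enzyme addition can lower yield even with nothing discarded.
3. If the enzyme is delayed, postpone everything, so that no mixture waits wet.
4. Verify any unavoidable hold, because evidence is sparse and labs disagree. Run held and fresh replicates for equal times with enzyme, and require a held-to-fresh ratio of blank-corrected oxidized peak areas near or above one.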